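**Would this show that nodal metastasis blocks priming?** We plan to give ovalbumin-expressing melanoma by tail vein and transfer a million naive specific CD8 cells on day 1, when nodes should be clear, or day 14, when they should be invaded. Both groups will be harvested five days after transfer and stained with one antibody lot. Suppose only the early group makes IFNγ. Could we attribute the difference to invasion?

**Best answer.** Most readers would ask about unequal antigen exposure time, but your fixed five-day interval handles that.

Your groups also differ in how recently they underwent the starting procedure. When a baseline is taken during a passing boost, the boost's disappearance looks like damage done by whatever happened next.

Day 1 priming is probably boosted by dying injected cells, and invasion is what happens next. You could blame metastasis for a failure that was already present while the nodes were clear.

Small established lung nodules can provide ample antigen for activation in tumor-free nodes and still generate few IFNγ producers. A stable, noninvasive melanoma can do the same, so neither invasion nor progressive growth is required. The mechanism is unresolved, and labs disagree enough that you should test it yourself.

Add day 7 transfers, unchallenged recipients and a noninvasive line, because an aggressive line may reach the nodes during the assay. Test nodes on both transfer and harvest days by quantitative PCR for a tumor transcript. Set the threshold with unchallenged nodes and establish sensitivity by spiking in 1 to 1,000 tumor cells. Measure CD69 at 24 hours in parallel mice. Normal CD69 with poor IFNγ in nodes that stay clear would show that the defect doesn't need invasion.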